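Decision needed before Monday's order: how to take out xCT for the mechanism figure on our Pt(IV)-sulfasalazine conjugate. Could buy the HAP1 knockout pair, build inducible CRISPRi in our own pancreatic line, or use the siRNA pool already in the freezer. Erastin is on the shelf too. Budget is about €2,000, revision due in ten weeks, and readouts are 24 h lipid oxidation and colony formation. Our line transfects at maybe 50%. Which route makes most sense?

I'd build inducible CRISPRi in your pancreatic line. Selection gets around the 50% transfection, knockdown lasts through colony formation, and induction lets you expand cells before xCT loss harms them. This assumes you already have lentivirus running.

1. On Monday, order an all-in-one inducible vector, oligos for three SLC7A11 guides and a non-targeting control, and a validated antibody. That should fit the budget, but get an ICP-MS quote too.
2. Use weeks one to four for cloning and selecting pools, skipping single clones.
3. In week five, confirm knockdown by blot and glutamate release after four days of doxycycline at 0.1 to 1 µg/mL.
4. Run C11-BODIPY and overlapping colony repeats in weeks six to nine. Compare the conjugate, its Pt(II) counterpart (which needs no reduction), sulfasalazine and the mixture, with erastin as a positive control and 1 µM ferrostatin-1 as a rescue.

If knockdown alone prevents colonies, reduce induction, or plate with 50 µM 2-mercaptoethanol and withdraw it during treatment, since it bypasses xCT. Look for the conjugate's advantage over platinum alone to shrink, as knockdown need not cause resistance.

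That supports xCT as the target only if uptake and release hold up, because blocking cystine import by any of these routes could slow Pt(IV) activation. Evidence on which reductants matter is mixed, so check your compound in control and knockdown cells at 6 and 24 h. Measure total cellular platinum for uptake and the DNA-bound fraction for release. Glutathione levels can't settle this.

Without lentivirus, buy HAP1 if the pair is in stock and within budget, accepting the different background. Meanwhile, try the siRNA for the 24 h readout only, because untransfected cells would dominate the colonies.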